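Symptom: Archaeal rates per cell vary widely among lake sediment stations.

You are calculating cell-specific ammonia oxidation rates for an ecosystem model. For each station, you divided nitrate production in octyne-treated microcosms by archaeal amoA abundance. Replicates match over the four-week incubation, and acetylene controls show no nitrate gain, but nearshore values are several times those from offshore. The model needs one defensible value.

Most people first repeat the archaeal qPCR and then average the stations. Neither step repairs a numerator that contains bacterial activity. A routine octyne dose, even when replenished, can leave much of that activity intact, by an amount that differs between sediments. The acetylene result says nothing about how well octyne performed.

Diagnosis: Measure bacterial amoA at the beginning and end of each treatment. Growth under octyne, together with nitrate production, points to incomplete inhibition. This reading assumes that the bacteria grow only on ammonia.

Remedy: For each affected station, fit nitrate and both groups' gene counts across all treatments. Describe each group's rate as f × vmax × B × C/(K + C), where B is cell density, C ammonium and K half-saturation, and let cells grow and decay. Set the activity factor f to one for controls and zero for acetylene, and estimate it for octyne. Export the archaeal maximum rate per cell, vmax, only if the data constrain it beyond its prior.

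If you cannot run this check, label your existing values as upper bounds.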